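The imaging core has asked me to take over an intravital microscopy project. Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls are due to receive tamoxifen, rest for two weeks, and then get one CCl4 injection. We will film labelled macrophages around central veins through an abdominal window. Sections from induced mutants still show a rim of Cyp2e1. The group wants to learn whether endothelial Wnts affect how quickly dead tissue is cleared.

I must move the three daily tamoxifen doses to after CCl4. Deleting Wls beforehand can prevent detectable injury despite that Cyp2e1 rim, leaving no dead tissue to film. I will treat controls identically, include both genotypes without CCl4, and require comparable day 2 ALT/AST, supported by histology, before comparing clearance. Staining cannot replace that check, since other zonation mutants show reduced or unchanged damage. The evidence for protection is thin, so I will check our colony with a small pilot that includes an earlier bleed.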